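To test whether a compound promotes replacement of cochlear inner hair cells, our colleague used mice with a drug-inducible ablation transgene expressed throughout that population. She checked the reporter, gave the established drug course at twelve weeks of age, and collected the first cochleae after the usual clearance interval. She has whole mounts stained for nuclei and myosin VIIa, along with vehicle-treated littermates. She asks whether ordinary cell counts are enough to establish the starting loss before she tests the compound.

Yes, the usual counts will do, and her schedule can stand.

A bright reporter can be a poor guide to timing when the target tissue is still proliferating during development. Immature cells may begin expressing the transgene after the drug is gone, then expand and obscure regeneration from other sources. In that setting, it is worth locating the decline in proliferation with EdU and treating afterward.

Her mice were twelve weeks old. Cochlear hair cells are produced before birth, and the adult cochlea does not normally add any. There is no developing cohort waiting to turn on the transgene, so an EdU age series or a postponed treatment would spend animals without improving the ablation.

She should count myosin VIIa-positive inner hair cells with intact nuclei over matched lengths of the apical, middle and basal turns, excluding debris. Dividing each treated count by the corresponding littermate count gives the surviving fraction. If that shows the loss she needs, she can proceed to compare compound and vehicle in ablated mice.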